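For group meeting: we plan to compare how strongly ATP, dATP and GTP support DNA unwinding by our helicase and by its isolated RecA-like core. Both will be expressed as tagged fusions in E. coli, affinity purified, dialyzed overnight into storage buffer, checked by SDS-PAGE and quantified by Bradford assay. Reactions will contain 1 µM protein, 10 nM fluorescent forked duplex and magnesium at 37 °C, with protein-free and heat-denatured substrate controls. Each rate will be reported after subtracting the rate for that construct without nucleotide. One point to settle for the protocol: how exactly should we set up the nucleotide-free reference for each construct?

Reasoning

The obvious reference is the same reaction with buffer replacing nucleotide, but that assumes the protein brings none of its own. RecA-like folds can carry ATP or ADP from E. coli through an affinity column, and dialysis removes tightly bound ligand poorly. Neither SDS-PAGE nor Bradford would show it. Here protein exceeds duplex a hundredfold, so even ten percent occupancy means 100 nM nucleotide against 10 nM substrate. With magnesium present, retained ATP could plausibly drive some unwinding of a short fork. The two constructs may retain different amounts, so subtraction could distort exactly the comparison I want.

What else could give signal? Spontaneous strand separation is covered by the protein-free control, and the denatured substrate sets the full-scale signal. Excess protein might melt the fork or alter fluorescence simply by binding, but that is background the reference ought to include. Carried-over ATP is different, because it would make me subtract real motor activity. Omitting magnesium or adding EDTA would suppress it, but would also change DNA binding and duplex stability, spoiling the match.

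I cannot tell whether these preparations retain ATP, and much may already have hydrolyzed, but the stoichiometry makes depletion worth doing. I would treat each whole preparation with apyrase and its required divalent cation, starting with 30 minutes at room temperature, then recapture the protein by its tag, wash thoroughly and exchange into assay buffer. Removal matters because apyrase would destroy all three test nucleotides. Since buried nucleotide can escape digestion, I would check a heat-denatured aliquot for ATP by luciferase and extend treatment until it is well below the duplex concentration.

The reference for each construct should then be that depleted, requantified stock at 1 µM, with 10 nM fork, matched free magnesium and buffer in place of nucleotide, run alongside ATP, dATP and GTP reactions from the same stock.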